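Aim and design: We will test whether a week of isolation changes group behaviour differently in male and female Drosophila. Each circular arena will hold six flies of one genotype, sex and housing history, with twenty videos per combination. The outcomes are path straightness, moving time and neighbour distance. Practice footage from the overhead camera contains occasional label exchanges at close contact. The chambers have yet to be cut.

The usual first move would be to lower the lid until flies rarely overlap. We will instead fix internal height at 3 mm. A 2 mm ceiling alters locomotion in both sexes, and more strongly in females, so it could contaminate our comparison even though all chambers match. We will not treat 2.5 mm as safe merely because flies can walk there.

Each outcome will be averaged across the six flies, giving one observation per video for a model containing sex, housing and their interaction. Because all occupants share a condition, exchanged labels should have little effect. We will compare averages before and after manual correction in a few videos, and use corrected tracks for any outcome that disagrees.

We will fit edge and centre separately, dividing them at the inner limit of the wall occupancy peak. Otherwise, central changes in movement and spacing could disappear into the overall mean. Group size and even visible lighting will be constant.

Support for 3 mm is limited to one strain. Unusually large flies will prompt a replicated pilot at two heights.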